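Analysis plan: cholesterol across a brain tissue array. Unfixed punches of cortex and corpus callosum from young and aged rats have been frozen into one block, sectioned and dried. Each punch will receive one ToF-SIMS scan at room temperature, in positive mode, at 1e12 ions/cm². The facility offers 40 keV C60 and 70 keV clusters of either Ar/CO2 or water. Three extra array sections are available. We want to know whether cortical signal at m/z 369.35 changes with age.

The endpoint lies in grey matter, and each punch gets only one low-dose pass. Sensitivity therefore depends on how much cholesterol each impact ejects and ionises, as well as how much survives. Ar/CO2 fragments less than C60, yet is expected to give fewer counts here and could leave cortical punches almost blank.

We will start with water clusters, which enhance ionisation. Cluster size will be beam energy divided by the product of target energy per mass and constituent mass: 70,000/(0.20 × 18), or roughly 20,000 molecules.

Because the beam ranking rests on limited evidence, we will first scan the extra sections with all three beams at equal dose. For each beam, we will calculate yield = counts/(dose × area), averaging about five areas per tissue type. The beam with the best cortical yield will be adopted, with water preferred in a close call because it appears less prone to matrix effects.

C60 is the first alternative, although its grey-matter performance varies between laboratories. Any nearly blank punch will be rechecked with water on an adjacent section before we attribute it to age.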